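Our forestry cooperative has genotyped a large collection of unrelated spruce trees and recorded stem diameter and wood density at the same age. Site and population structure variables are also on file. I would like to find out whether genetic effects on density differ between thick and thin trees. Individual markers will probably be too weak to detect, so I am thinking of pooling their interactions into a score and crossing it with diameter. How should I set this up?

Use diameter's polygenic score in that product. Diameter is heritable, and density might just as well modify the genetics of diameter. If it does, your diameter measurements contain g×density, where g is a genetic value. Your interaction score picks up the markers behind g, so score times diameter contains about g²×density. That predicts density even when nothing runs in your proposed direction. The coefficient itself is biased, so robust standard errors or a second plantation will not rescue it. An additive score for diameter does not carry g×density.

1. Allocate 80% of trees to discovery and 20% to testing, and standardize both traits.
2. For every marker dosage G in discovery, fit density ~ aG + diameter + b(G×diameter) + covariates.
3. In those same trees, fit diameter ~ dG + covariates.
4. In the test trees, compute and standardize S_add = ΣaG, S_int = ΣbG and S_diam = ΣdG. Check that S_diam predicts diameter. If it does so poorly, this approach is unsuitable.
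5. Fit **density ~ S_add + measured diameter + S_int + S_int×S_diam + covariates**, and test whether the product's coefficient is zero. Measured diameter stays in as a main effect.
6. Exchange diameter and density and rerun steps 2–5, including both scans.
7. Correct for both directions and any other trait pairs you examine.

If only one direction is significant, it is supported as long as the other had reasonable power. If both are, modification may run both ways. A signal appearing only with measured diameter is unresolved, since it could be an artifact or something real that the score misses. None of these identifies a causal effect.

Expect reduced power, because the score captures only part of diameter. You may need tens of thousands of trees. The approach rests mostly on simulations, so run your own on these genotypes. Generate null and one-way interactions, with and without diameter-dependent residual variance, and analyze each in both directions.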